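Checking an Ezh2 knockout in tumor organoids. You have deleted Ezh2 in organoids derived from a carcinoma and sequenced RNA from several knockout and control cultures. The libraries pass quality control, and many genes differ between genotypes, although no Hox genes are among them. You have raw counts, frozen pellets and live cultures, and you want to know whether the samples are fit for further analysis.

Most people would first repeat the deletion, because they regard Hox induction as proof that it worked. That can waste a good knockout. In mouse lung adenocarcinoma, Ezh2 loss raises Hox expression in monolayers but leaves it off in tumoroids and tumors. Null tumoroids keep H3K27me3 at Hox promoters, which probably explains the silence.

1. Blot the pellets for EZH2 and global H3K27me3. Accept the knockout if the protein is gone and the mark is strongly reduced.
2. Open the unfiltered counts. If Hox genes are near zero in both genotypes, report them as unexpressed and disregard their fold changes.
3. Map H3K27me3 in the organoids. Look for upregulated genes whose peaks vanish or fall at least twofold. Expect tissue-lineage genes, such as Foxp2 in lung.
4. If possible, add monolayers and sorted tumor cells, comparing genotypes separately in each. Pooling can cancel opposite responses.

This pattern rests on one mouse model, so use your own map to check it in other tissues. Do not assume it applies to EZH2 inhibitors or to Eed or Suz12 deletion.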